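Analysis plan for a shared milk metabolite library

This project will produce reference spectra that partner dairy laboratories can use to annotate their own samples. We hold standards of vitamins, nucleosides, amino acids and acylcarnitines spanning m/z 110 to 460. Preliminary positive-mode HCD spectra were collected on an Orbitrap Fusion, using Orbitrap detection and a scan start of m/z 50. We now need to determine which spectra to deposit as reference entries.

The pairing of a Fusion with a start of 50 needs attention before deposition. Fragments exceeding roughly fivefold the first mass may be underrepresented, so entries for precursors above m/z 250 could pass distorted patterns to every partner.

Because findings differ across laboratories, we will first remeasure representative standards from 50, 70, 85 and 100 at constant collision energy and ion filling. If heavy ions gain absolute intensity, we will reacquire the library from about 85, useful to around 425. Compounds under 250 will retain separate entries from 50 to preserve their smallest fragments.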